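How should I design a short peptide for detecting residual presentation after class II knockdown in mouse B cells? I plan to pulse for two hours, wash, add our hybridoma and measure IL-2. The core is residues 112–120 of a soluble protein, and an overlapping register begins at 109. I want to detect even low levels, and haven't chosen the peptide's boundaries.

**Best answer:** Choosing boundaries means separating a binding site from neighbours that may brace it or add contacts, and overdoing that makes real interactions disappear. There's a nanobody that sees two histones together but neither singly, so testing the parts misses its target.

Your core could likewise depend on its flank. Cut too close, and residual presentation may fall below detection, making the knockdown look complete.

Start at 108, which is P-4, and keep everything native. The two residues beyond the standard P-2 and P-1 contacts can add severalfold potency, which glycines only partly reproduce. Leave 109 in, because removing a competitor this way can lose more than it gains. This default has narrow support, so also order a longer native peptide with the same C-terminus and confirm matching EC50 and maximum on untreated cells.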